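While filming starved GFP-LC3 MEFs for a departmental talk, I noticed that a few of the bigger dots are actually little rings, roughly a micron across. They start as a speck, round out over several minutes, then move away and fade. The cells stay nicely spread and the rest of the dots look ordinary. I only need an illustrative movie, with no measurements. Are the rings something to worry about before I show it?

No, those rings are just what you'd hope to see. Autophagosomes in starved MEFs are typically about 0.5 to 1.5 µm across, and because GFP-LC3 sits on their membranes, the larger ones appear hollow while the smaller ones blur into dots.

The sequence you describe fits their normal life cycle:

1. The speck is an early phagophore recruiting LC3.
2. It rounds out over several minutes as the membrane expands and closes.
3. The finished autophagosome moves away along microtubules.
4. It fades as LC3 is removed from the outer membrane and the GFP inside is quenched by acidification after lysosome fusion. Drifting out of focus can contribute too.

With well spread cells and otherwise ordinary puncta, you can show the movie as it is. I'd pick the clearest ring and loop an enlarged crop beside the whole cell, with a scale bar, a timestamp and a marker on the starting speck so that people know where to look. Keep the contrast fixed across frames so the fading comes through, and have a few stills ready in case the video won't play.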